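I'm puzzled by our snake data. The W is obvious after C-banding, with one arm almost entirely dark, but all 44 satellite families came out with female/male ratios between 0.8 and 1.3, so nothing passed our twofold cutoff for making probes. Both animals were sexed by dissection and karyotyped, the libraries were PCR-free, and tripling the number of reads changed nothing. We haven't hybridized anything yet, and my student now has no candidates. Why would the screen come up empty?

The twofold cutoff can discard good W markers, so your 44 families are still candidates. With verified sexes and stable ratios, more reads won't help. I'd consider three explanations.

- A satellite may be plentiful on the W but also on autosomes, which pulls its ratio towards 1. A ratio of 1.3 in a family making up 2% of a 1.5 Gb male genome implies about 18 Mb extra per female cell, although autosomal variation between two animals can also produce that. Even equal amounts can mark different positions on Z and W.
- Microsatellites often accumulate massively on snake Ws, notably the Bkm repeat, but clustering pipelines filter out or poorly recover simple repeats. They are strong suspects for your dark arm, so count short motifs directly in the unfiltered male and female reads.
- The arm may be built from retrotransposons or other amplified sequences that weren't classified as satellites. Recalculate ratios for every cluster, including unannotated ones, and make PCR probes from those biased towards females.

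Both searches use your existing data. Meanwhile, your student can hybridize a Bkm oligo, a telomeric probe, the three satellites with the greatest absolute female excess, and three or four chosen regardless of ratio. For those, take any known from sex chromosomes in related snakes, then a mix of highly and moderately abundant families. Score position and number of sites in several animals per sex, C-banding afterwards to confirm the W.

If those miss, try comparative genomic hybridization with male and female DNA. A female-biased arm means enriched sequences remain to be found, while equal labelling points to shared repeats. Either way, microdissecting and sequencing the W is the fallback.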